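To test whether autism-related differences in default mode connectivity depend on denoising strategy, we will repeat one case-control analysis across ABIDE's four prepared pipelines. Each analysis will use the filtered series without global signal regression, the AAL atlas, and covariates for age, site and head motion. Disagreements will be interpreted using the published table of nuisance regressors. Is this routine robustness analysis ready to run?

The proposal holds a processing step constant by selecting files that bear its name. That controls the step only if it was really performed on all of them. Otherwise, an unrecorded difference travels with one source and is mistaken for that source's method.

This applies to your filtering. The NIAK files that ABIDE calls filtered duplicate the unfiltered files, whereas CCS, C-PAC and DPARSF are band-passed. The cause is unknown. Expect slightly less distinct networks from the omission. Its effect on a case-control difference could go either way, and you would read it as sensitivity to nuisance regression.

Please add a preliminary stage. Obtain both variants for every participant and pipeline, and flag any pair whose maximum absolute difference is zero. Use spectra, scaled by each site's repetition time, to establish which series lose their power above 0.1 Hz. Then filter all four unfiltered sets identically at 0.01–0.1 Hz and repeat the group analysis. Report how much disagreement this removes, and consult the table of regressors only for hypotheses about what remains.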